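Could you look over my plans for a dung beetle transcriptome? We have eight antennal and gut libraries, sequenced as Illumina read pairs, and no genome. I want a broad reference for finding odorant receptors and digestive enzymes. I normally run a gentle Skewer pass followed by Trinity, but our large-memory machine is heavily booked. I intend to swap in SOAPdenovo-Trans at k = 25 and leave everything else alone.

The swap means changing your trimming too. Your gentle pass slightly favours completeness in Trinity, as it would in Trans-ABySS, but it may leave SOAPdenovo-Trans at k = 25 with only around half the BUSCO genes it could recover.

1. Return to the raw files and run Rcorrector. It helps, although you still need to trim.

2. Replace Skewer with Trimmomatic, clipping adapters before SLIDINGWINDOW:4:15 and MINLEN:30. This is the change that matters most. Hold to it even if almost one read in four is discarded.

3. Add assemblies at k = 21 and with multiple k-mers, and book one Trinity run on the same libraries. With strict filtering, those settings can be at least as complete as Trinity, though combining k-mers sometimes reduces accuracy and contiguity.

4. Repeat your preferred assembly using the other trimming regime, since support for this threshold is narrow and comes from plants. Compare BUSCO scores, intact open reading frames and mapping rates. If all are poor, especially with elevated GC content, look for adapters and trim harder before buying more sequencing.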